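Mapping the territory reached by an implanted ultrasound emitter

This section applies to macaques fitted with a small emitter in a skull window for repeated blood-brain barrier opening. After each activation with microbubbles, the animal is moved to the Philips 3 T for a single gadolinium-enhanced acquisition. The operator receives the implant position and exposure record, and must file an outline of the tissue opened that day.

1. Obtain the anatomical reference before contrast, so that enhancement does not alter it.
2. Select T1-weighted 3D variable-flip-angle turbo spin echo (VISTA or BrainVIEW, the Philips counterpart of T1-SPACE). This choice matters most. MPRAGE-style contrast can hide slight leakage, and ordinary spoiled gradient echo, though flatter, lights up vessels beneath the implant. The spin echo train also attenuates flowing blood, helping distinguish tissue uptake from vessel contents.
3. Adjust the T1 preset to roughly TR 700 ms and TE 6.4 ms, with 0.5 mm isotropic voxels, to keep small deposits bright and resolved.
4. Use 0.1 mmol/kg gadolinium and identical delays at every visit, because enhancement evolves.
5. Register the image and contour the whole sound path, since openings can be discontinuous. Consult three planes and the unexposed hemisphere, as slow veins and choroid plexus may enhance anyway.
6. Validate the protocol before adopting it, because findings differ between sites. During setup, run gradient echo before or after it on alternate visits, and confirm that the spin echo darkens large vessels while preserving the foci.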